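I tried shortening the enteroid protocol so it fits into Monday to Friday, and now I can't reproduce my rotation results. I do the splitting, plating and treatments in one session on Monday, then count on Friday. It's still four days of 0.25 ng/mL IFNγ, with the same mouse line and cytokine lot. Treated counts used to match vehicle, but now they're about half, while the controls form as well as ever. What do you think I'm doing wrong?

Your technique is probably fine, but the shorter schedule has likely removed the recovery time between splitting and treatment. Freshly broken fragments are injured tissue, and even 0.25 ng/mL IFNγ can stop them establishing, though they tolerate it once recovered. That would explain normal controls alongside halved treated counts. Check your old notebook for the gap between splitting and treatment.

The easiest fix is to plate in cytokine-free medium on Monday morning, add IFNγ at least 90 minutes later and count on Friday. Keep the delay equal across wells, and refresh medium and cytokine on Wednesday if that matches your old protocol. Stay with four days of exposure, since longer can deplete stem cells.

If your line needs more recovery, split on Friday and treat on Monday. Seed a little lighter and give them about 750 µL per well in a 24-well plate for the weekend. They'll be seven days old at counting, so watch for overgrowth. If your original gap was one day, you can match it exactly by splitting on Thursday, treating on Friday and counting on Tuesday.

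To confirm it, divide one prep between treatment at plating, after 90 minutes and after your old recovery interval. Give all four days of exposure, with at least three wells each and their own vehicle controls. Photograph the wells when you dose them so you can compare against starting counts. If only the immediate treatment lowers counts, you have your answer and can keep your Monday start.

If all groups drop, or you also dosed immediately during your rotation, look at fragment size and effective dose. Harder shearing makes smaller, more vulnerable pieces, so pipette less and keep them crypt-sized. A fresh aliquot can also be more potent than an old one from the same lot. Recheck the dilution and try 0.05, 0.1 and 0.25 ng/mL, confirming by Cxcl10 qPCR that the tolerated dose still signals.

Keep the new data, but don't pool the two schedules. Dosing at plating measures formation after acute injury and dosing later measures survival and growth, so both of your results may be right.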